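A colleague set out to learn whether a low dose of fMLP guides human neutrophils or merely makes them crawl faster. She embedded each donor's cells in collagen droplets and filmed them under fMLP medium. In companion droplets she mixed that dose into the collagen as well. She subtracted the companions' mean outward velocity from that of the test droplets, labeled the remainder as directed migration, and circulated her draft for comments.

The subtraction needs revising, because it assumes that the companion cells had nothing to steer by. Equal amounts added do not ensure equal free concentrations. If collagen holds some fMLP, the companions also contain a shallow outward gradient, and part of the true response gets discarded. This matters especially at a low dose, since a drift that costs a strong response a tenth can cost a weak one half. Should the companions drift outward, her remainder is conservative, and even zero would not rule out guidance.

She should repeat the experiment with two more droplets per donor, one without fMLP and one with fMLP in the collagen alone. After confirming that the first shows almost no radial movement, she should subtract its outward velocity from the test value and give a confidence interval across donors. The second should show inward movement. The companions remain useful, as their speed minus unstimulated speed measures chemokinesis.

Support for the drift comes from one droplet system, and its cause is unsettled. She should therefore report her companions' outward velocity as a result of its own.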